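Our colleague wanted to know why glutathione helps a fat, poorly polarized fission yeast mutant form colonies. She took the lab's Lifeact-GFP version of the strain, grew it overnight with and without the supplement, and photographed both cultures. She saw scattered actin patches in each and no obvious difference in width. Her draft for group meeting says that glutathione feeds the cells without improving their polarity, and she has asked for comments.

The draft goes beyond the images. Lifeact changes actin dynamics and may have narrowed both cultures before glutathione could act. Scattered patches do not exclude this, because shape can improve while patches stay dispersed.

The essential addition is the untagged strain. She should stain wild type and mutant with calcofluor, each with and without reporter and glutathione, and confirm that growth improves in these overnight cultures. Subtracting treated from untreated septal width gives rescue for each biological replicate. Untagged rescue minus tagged rescue estimates masking and needs a confidence interval. If Lifeact shifts either baseline or response, she should use untagged cells and phalloidin.

The feeding claim needs its own test. She should delete a glutathione-degrading enzyme and measure growth over twofold dilutions. Needing more supplement favors nutrition, stronger rescue favors intact glutathione, and no change settles nothing. Imaging that strain at an effective dose, beside untreated double mutants, may expose a shape response.

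Masking has been seen in only one mutant, so her negative result could still survive these checks.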